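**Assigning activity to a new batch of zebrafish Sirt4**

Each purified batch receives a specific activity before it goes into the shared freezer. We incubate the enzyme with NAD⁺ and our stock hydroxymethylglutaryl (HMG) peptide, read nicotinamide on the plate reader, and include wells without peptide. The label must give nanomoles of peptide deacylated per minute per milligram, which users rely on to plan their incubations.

1. **Measure how much product each nicotinamide represents.** Quench initial and final samples of the assay reaction with one volume of 0.5% trifluoroacetic acid, and quantify both peptide forms by LC-MS against standards. Calculate f = product formed / blank-corrected nicotinamide over that interval. HMG peptide can drive Sirt4 to hydrolyze NAD⁺ without deacylation, which peptide-free wells cannot show.
2. **Run an acetyl peptide alongside it.** This should give f near 1, and substrate loss should match product in both reactions. A shortfall in either check points first to calibration or recovery.
3. **Multiply the nicotinamide rate by f, then divide by enzyme mass.** At f = 0.4, an apparent 10 nmol/min/mg becomes 4. An uncorrected label would promise 2.5 times the real activity.
4. **Treat 0.4 as a rough expectation only.** It has little data behind it and may not hold for the zebrafish enzyme or our peptide.
5. **Record f with the assay conditions.** Check it at a second time and peptide concentration, and remeasure after protocol changes, because coupling may vary.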